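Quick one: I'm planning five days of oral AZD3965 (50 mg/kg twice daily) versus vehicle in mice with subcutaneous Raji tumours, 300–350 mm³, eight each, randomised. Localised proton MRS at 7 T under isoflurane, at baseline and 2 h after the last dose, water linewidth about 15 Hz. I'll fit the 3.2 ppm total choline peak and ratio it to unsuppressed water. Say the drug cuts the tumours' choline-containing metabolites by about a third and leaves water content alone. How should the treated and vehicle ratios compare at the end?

With water content unchanged, and assuming similar relaxation in both groups, the ratio follows the area of the 3.2 ppm peak. Referencing to water from the same voxel also takes care of differences in how much tissue you sample, and both groups share the anaesthesia and timing.

The overlap to consider is taurine. Its resonance near 3.25 ppm is only about 10–15 Hz from the choline signals at 7 T, so your linewidth won't separate them cleanly. However, choline compounds contribute nine equivalent protons per molecule, while taurine contributes two there, split into a triplet. To cancel a one-third fall from an illustrative 3 mM total choline, taurine would have to rise by roughly 4–5 mM even if the fit captured all of it. Nothing here suggests such a rise, and a fall would only add to a choline decrease that is already real. Steady taurine would just soften the effect: if it supplied a fifth of the fitted area, you would see a drop of about 27% instead of 33%.

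Your baseline scans also let you compare each tumour's change between groups, which helps with variation among eight animals per arm.

The treated tumours should finish with a clearly lower mean choline-to-water ratio, roughly two-thirds to three-quarters of the vehicle value.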